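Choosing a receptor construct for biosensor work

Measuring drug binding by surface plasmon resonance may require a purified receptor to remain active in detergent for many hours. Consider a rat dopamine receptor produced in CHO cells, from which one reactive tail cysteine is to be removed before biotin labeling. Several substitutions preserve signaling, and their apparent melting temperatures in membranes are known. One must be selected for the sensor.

Make the selection with purified protein, because membrane rankings can reverse in detergent. A mutant lacking its palmitoylation site may seem normal until extracted, whereas one that is fragile in membranes may purify nearly as stable as wild type. Shortlisting in membranes can thus discard the best construct. How often this happens is unknown, as the evidence comes from a single receptor.

Purify wild type and all functional variants into the running detergent with equal ligand and cholesteryl hemisuccinate concentrations. Incubate near 40–42 °C, adjusting until wild type decays measurably, and chill aliquots at intervals. Rank by A(t)/A(0), where A is background-subtracted G protein activation.

Identify the acylated residue directly, since melting temperatures cannot locate it. Digest wild type and mutants with trypsin or chymotrypsin, omitting reduction and alkylation to spare the thioester, and search tandem mass spectra for an extra 238.23 Da on cysteine. Nondetection does not establish absence. Retain that cysteine and any N-terminal glycans, then verify that the selected construct survives the time and temperature of a complete sensor run.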